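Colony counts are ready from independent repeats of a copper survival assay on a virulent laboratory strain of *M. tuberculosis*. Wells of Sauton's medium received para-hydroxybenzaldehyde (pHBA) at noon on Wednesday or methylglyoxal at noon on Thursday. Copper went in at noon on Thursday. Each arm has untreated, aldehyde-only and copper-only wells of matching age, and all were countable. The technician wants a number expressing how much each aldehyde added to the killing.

Copper's surviving fraction is copper only/untreated without aldehyde, and combination/aldehyde only with it. Independent action makes these equal, so their log ratio measures the interaction:

I = log10(combination/aldehyde only) − log10(copper only/untreated).

This comparison can miss a sensitizer when both compounds share a schedule, because early methylglyoxal and simultaneous pHBA appear protective. Here, however, pHBA preceded copper by 24 hours and methylglyoxal accompanied it, so each already had its sensitizing schedule. Calculate I as usual for each copper dose and repeat. A value of −1 means tenfold lower survival.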